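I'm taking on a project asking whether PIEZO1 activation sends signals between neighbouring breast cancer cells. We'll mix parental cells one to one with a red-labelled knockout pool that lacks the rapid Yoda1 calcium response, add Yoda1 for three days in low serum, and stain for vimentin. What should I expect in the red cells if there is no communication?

This design treats cells that ignore a drug for a few minutes as unable to respond to it at all. Over a much longer exposure, a drug may reach the same output without its usual target.

My red cells will be bathed in Yoda1 throughout. If they raise vimentin by themselves, I could mistake that for a message from their neighbours and report signalling that doesn't exist.

So I can't promise a flat result. Slow responses to Yoda1 are often lost along with PIEZO1, but partial vimentin induction can survive in a calcium-silent pool. Different labs get different outcomes, and I must establish ours.

I'll grow red cells alone beside the mixtures and scrambled-guide controls, at equal total density, each with three days of Yoda1 or vehicle, in at least three independent runs. The red-only response is my expectation without communication, and only an excess over it suggests a contribution from parental neighbours. Any additional marker gets the same comparison. Should red cells respond alone, I'll test validated null clones before blaming another target, since the pool may harbour functional cells.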